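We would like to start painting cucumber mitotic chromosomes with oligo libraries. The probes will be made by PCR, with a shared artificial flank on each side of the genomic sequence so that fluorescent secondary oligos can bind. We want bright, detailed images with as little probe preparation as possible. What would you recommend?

The usual choice is one secondary per flank, leaving out the complements for fear that they will anneal. That sacrifices signal, as a PCR product's two strands offer four binding sequences. On cucumber chromosomes, four secondaries give brighter, more detailed paint than two in spite of some annealing, and roughly equal single-stranded probes used with two. Leave your purified product double-stranded. Buy both flank sequences and both reverse complements with dye at each end, denature all four with the probe, and co-hybridize overnight at 37 °C.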